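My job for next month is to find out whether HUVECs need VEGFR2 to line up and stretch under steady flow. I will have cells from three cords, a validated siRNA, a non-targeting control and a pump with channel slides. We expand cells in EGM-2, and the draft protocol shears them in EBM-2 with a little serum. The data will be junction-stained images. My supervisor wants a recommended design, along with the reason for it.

The line I have to change is the flow medium. In EBM-2 with 2% serum, HUVECs align and elongate despite VEGFR2 siRNA. In M199, that siRNA suppresses both responses. Following the draft, I would get a good knockdown, see normal cells and call the receptor dispensable. I need M199 to see the phenotype, with EBM-2 alongside to describe its limits.

For each cord, I'll seed control and knockdown cells on fibronectin at 100,000 cells/cm² and give them 48 hours in EGM-2. Four hours before starting the pump, half the channels will go into M199 and half into EBM-2, each with 2% fetal bovine serum and 1% penicillin/streptomycin. All will get 15 dyn/cm² for 24 hours.

I must confirm knockdown and unbroken monolayers in each medium. I'll add Tie-2 siRNA as a positive control because it suppresses both responses in either one, and I should expect a few of those cells to lift in low-serum M199.

Then I'll fit ellipses to VE-cadherin outlines for orientation and elongation, taking over 500 cells from at least five fields per channel. The test that matters is whether the gap between knockdown and control changes with the medium. A phospho-VEGFR2 blot would be no shortcut, since shear triggers phosphorylation in EBM-2 too.

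What reason can I give my supervisor? I can say firmly that the basal medium causes the difference, because it remains when serum is matched and growth supplements are absent. I can't name an ingredient or a mechanism, as neither is known. Perhaps signalling below the receptor differs, or perhaps cells need VEGFR2 simply to cope with moving into M199. Both are guesses, and my design won't separate them.

I'll propose both media, report a split result as medium-dependent, and do the VEGFR2 follow-up in M199.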